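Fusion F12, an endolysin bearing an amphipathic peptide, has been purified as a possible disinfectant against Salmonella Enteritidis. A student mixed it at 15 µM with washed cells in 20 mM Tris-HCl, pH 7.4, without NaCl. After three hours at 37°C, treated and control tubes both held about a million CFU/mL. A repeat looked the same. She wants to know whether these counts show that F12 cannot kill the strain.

Consider how a count arises. In a simple model, the control holds C(t) viable cells and the treated tube holds T(t) = C(t) × exp(−kt). The log reduction is then R = log10(C/T) = kt/2.303.

The rate k depends on buffer identity and pH as well as on protein and dose. It can be nearly zero in salt-free Tris at pH 7.4, yet large enough for several logs of killing in HEPES at 7.4 or Tris at 8.0. Repeating the assay only estimates the same k again. This behavior is thinly documented and unexplained, so F12's preferences must be measured, even if its parent's are known.

1. Because buffer and pH can interact, cross them. Put about a million washed CFU/mL into 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. Include pH 6.0, pH 9.0 and water if supplies permit. Verify pH at 37°C, since Tris set to 8.0 at 25°C warms to about 7.6.
2. Because C also depends on conditions, give each its own control with an equal volume of storage buffer, keeping salt carryover low. Exclude conditions where controls die.
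3. Because R accumulates with time, neutralize and plate at 0, 1, 3, 6 and 12 hours. Dead cells can still scatter light, so use colonies. For empty plates, substitute the detection limit for T and report R as a lower bound.
4. Because k need not rise with dose, titrate 2.5 to 40 µM in the best condition compatible with disinfection.
5. Because many comparisons invite chance positives, require a preset reduction, such as one log, in three independent cultures. Rank F12 against other candidates only across identical conditions.
6. Because k may collapse outside dilute buffer, separately test realistic salts, soil, temperatures, contact times and serovars.

A confirmed positive makes F12 conditionally active. Uniform negatives justify dropping it, reported as no detectable killing under those conditions.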